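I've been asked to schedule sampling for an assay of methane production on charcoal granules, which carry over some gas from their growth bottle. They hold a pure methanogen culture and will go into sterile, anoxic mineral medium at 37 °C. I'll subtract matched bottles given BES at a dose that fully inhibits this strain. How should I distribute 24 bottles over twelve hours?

Incomplete inhibition is the obvious worry, but the dose covers that.

I am defining a rate by what a blocker removes, which misleads whenever the blocker also shifts another contributor to the signal. In sunlit, oxygenated lake water, BES can stimulate methane production, possibly through photosynthetic bacteria, so real inhibition could be hidden. There I would need separate evidence, such as methanogen mcrA transcripts.

That requires another producer, though, and my culture is pure. The background is just old gas leaving the charcoal in both sets, which is exactly what subtraction removes.

I'll sacrifice three control and three BES bottles at each of 0, 4, 8 and 12 hours, with equal granule masses. I'll subtract the treated mean at each time and report the slope of those differences as methanogenesis.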